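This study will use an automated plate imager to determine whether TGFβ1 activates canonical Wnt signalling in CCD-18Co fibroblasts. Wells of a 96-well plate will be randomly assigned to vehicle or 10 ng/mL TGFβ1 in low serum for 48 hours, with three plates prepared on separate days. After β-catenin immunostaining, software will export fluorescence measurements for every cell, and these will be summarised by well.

The imaging endpoint will be nuclear divided by cytoplasmic mean intensity, each corrected for secondary-only background and compared with vehicle within plates. Nuclear intensity alone is unsuitable because this treatment raises β-catenin in both compartments without activating canonical transcription. As findings vary among laboratories, we will check our cells by measuring AXIN2 mRNA in parallel wells. A negative will count only if APC knockdown raises the ratio and CHIR-99021 raises AXIN2. Increased AXIN2 will trigger TOP/FOP confirmation. Brighter nuclei with neither measure increased will be classified as accumulation without detectable activation.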